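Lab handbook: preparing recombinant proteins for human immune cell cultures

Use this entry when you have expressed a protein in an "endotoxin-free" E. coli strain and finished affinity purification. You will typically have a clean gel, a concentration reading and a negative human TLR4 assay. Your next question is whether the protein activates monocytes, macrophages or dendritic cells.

1. Reserve some untreated protein, because this lightly tested procedure needs checking for each preparation.
2. Rotate the remainder, at 1 mg/ml in PBS, with washed polymyxin B resin (200 µl per milligram) for 8 hours at room temperature. This reduces bacterial stimulants that TLR4 assays miss.
3. Remove the beads, filter and requantify, so that lost protein cannot mimic success.
4. Titrate both samples equally on CD14-rich THP-1 reporters, aiming for buffer-level activity at your working dose. Other lines may respond strongly to synthetic TLR2 ligands while nearly missing these contaminants.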